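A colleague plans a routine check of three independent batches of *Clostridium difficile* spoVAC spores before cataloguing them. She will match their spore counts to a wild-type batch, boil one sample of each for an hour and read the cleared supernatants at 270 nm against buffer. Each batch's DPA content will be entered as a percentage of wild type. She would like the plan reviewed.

Those percentages could credit almost empty spores with plenty of DPA, because spoVAC supernatants can absorb strongly even unboiled. The background differs by batch, so one shared control won't do.

She should give all four batches their own matching aliquot, held at 37°C during the boil, and record both readings and their difference. She should then mix 10 µl of each supernatant with 115 µl of 1 mM Tris, 150 mM NaCl, with and without 800 µM terbium chloride. The catalogue values should come from fluorescence after 15 minutes (excitation 270 nm, emission 545 nm).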